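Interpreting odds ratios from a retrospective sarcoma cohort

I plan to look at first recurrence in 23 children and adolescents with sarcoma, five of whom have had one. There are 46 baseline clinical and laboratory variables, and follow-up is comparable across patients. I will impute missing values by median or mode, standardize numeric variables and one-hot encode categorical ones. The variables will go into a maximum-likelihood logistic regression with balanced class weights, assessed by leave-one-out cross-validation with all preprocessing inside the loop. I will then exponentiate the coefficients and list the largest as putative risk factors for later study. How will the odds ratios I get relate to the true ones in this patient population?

The decisive issue is whether finite estimates exist. With 23 patients and at least 46 predictor columns, a linear combination can almost certainly separate the five recurrences from the other 18 patients perfectly, even if every variable is noise. The likelihood then keeps improving as coefficients grow, and many different combinations fit equally well. The software will fail, drop columns or stop at values determined by its settings. If it applies a default penalty, the finite results will depend heavily on that penalty.

Balanced weights also make the fitted sample differ from the population, with recurrence at 50% rather than 22%. In a large, correctly specified model, this shifts only the intercept and cancels from the odds ratios. Here, counting each recurrence 3.6 times as heavily adds no information and leaves the separation intact.

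Nor will the inflation cancel when coefficients are ranked, because it is not a common multiplier. A rare category or extreme laboratory value in one child with recurrence can dominate, while correlated variables can exchange weight or reverse sign. Leave-one-out validation assesses predictions without correcting coefficients, and its training sets are separable too.

The odds ratios will therefore have no dependable relation to the true ones. The largest will probably be grossly exaggerated, some will point the wrong way, and their order will not provide a credible shortlist. A defensible alternative is to choose a few variables on prior clinical grounds and estimate each separately, unweighted, using Firth or exact logistic regression with confidence intervals. These associations would remain exploratory, and screening all 46 requires a much larger, probably multicentre, cohort.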